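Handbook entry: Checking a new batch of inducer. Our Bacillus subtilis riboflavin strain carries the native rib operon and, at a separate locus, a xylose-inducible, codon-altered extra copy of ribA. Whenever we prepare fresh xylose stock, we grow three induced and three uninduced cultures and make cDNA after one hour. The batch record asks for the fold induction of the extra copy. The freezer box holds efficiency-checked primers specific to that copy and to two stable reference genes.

1. Run the copy-specific assay and both references. Every gene needs its own assay when the conclusion concerns a whole operon, whose members can respond differently. This record concerns one separately expressed gene, so one target is sufficient.
2. Subtract the mean reference Cq from the target Cq in each culture, because this corrects for cDNA input.
3. Subtract the induced average from the uninduced average and raise two to that power, since each cycle represents a doubling.
4. Record this fold induction with its confidence interval, so batches can be compared.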